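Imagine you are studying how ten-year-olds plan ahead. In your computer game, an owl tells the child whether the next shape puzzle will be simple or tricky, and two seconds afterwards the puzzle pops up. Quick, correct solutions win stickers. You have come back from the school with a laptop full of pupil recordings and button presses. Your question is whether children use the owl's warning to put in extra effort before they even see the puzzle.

Most of you would ask how big the pupil has become since before the owl spoke. But think of two cars just after a traffic light changes. They are nearly side by side, although one is already going much faster. Effort seems to start just in time, and the pupil trails behind it, so size can miss a difference that speed reveals.

So take each child's blink-corrected average for each warning, and fit a least-squares line to pupil size against seconds. Begin about 0.7 seconds before the puzzle and finish 0.3 seconds after it, before thinking about the puzzle has reached the pupil. Finish at 0.2 if the picture could trigger a light reflex. The gradient is your score, and you compare tricky with simple within each child. Steeper suggests more preparation.

Those times rest on slim evidence from adults. Find where your children's combined trace starts its last climb, and lock that start before comparing warnings. Afterwards, ask whether the climb is straight, whether nearby windows agree, and whether steeper gradients go with quicker solutions. Keep size as your second measure.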